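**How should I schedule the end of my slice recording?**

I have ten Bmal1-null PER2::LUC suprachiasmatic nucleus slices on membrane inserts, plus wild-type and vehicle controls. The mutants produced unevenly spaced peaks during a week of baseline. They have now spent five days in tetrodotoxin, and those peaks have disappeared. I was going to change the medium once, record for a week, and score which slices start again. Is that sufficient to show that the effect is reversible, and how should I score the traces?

**Best answer**

Traces like yours arise because Bmal1-null cells lack working autonomous clocks, yet communication among them generates irregular rhythms across the slice. Tetrodotoxin blocks action potentials and interrupts that communication, so the peaks disappear.

There is a situation in which one medium change misleads with this genotype. After days in the cAMP pathway inhibitors MDL-12,330A or H-89, mutants usually remain arrhythmic until a second washout. You used tetrodotoxin, however, and both mutants and wild types resume promptly when it is removed. Your plan is appropriate.

1. Warm drug-free recording medium containing 0.1 mM luciferin, and put 1.2 mL into a new dish for each slice.
2. Lift each insert across, carrying over as little old medium as possible. Handle the wild-type and vehicle groups identically so that you can recognize effects of the transfer itself.
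3. Seal the dishes and record at 36 °C for your planned week. Check that this spans several of each slice's longest baseline cycles.
4. Subtract the slow drift from each trace, using the same procedure for the baseline and recovery segments.
5. Score a slice as recovered when it produces repeated peaks. Neither a brighter signal nor one surge just after the transfer is sufficient.
6. Measure the intervals between peaks and compare them with that slice's pretreatment intervals. Mutant intervals average roughly 18 hours and vary by five or six hours, whereas wild types stay within about an hour of 24. Demanding a steady daily period would reject mutants that have returned to their usual behavior.
7. Report the fraction recovering in each group, together with the intervals before and after treatment.

If the uneven peaks return and resemble baseline, you can conclude that the suppression was reversible and end the recording there.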